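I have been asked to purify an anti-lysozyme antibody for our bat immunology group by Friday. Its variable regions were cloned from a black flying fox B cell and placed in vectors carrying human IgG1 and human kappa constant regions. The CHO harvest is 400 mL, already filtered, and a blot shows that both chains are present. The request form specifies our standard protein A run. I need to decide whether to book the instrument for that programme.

The usual shortcut is to take whichever resin is customary for the species, and its weakness is that the custom may rest on whole serum. Serum can hold several subclasses, whereas an expression vector encodes one. Had this antibody carried bat constant regions, I would have needed to identify its subclass and look at its Fc contact residues before trusting a serum protocol. Flying fox serum favours protein G, for instance, although black flying fox IgG1 can be captured on either resin.

Here, though, the constant regions are human IgG1. The main protein A binding site lies at the CH2–CH3 junction, and that whole region is human in this construct. Protein A binding is thoroughly established for this exact subclass, so I am not extrapolating from a mixture, and an alignment would tell me nothing new.

I will book the standard run, elute at pH 3.0, neutralise straight away and exchange into PBS. Then I will do my routine reducing gel and size-exclusion check before handing it over.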